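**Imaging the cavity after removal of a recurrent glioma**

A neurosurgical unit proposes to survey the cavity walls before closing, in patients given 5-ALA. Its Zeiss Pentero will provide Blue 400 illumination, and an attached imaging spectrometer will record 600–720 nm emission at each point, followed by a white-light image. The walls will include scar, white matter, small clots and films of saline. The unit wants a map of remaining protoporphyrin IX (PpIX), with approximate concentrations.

Two choices matter most in this analysis: how the background is modeled and how detection is decided.

Tissue autofluorescence weakens with wavelength, so it seems natural to require a non-increasing background. On this microscope, however, the measured background may rise. Leakage of white light through the excitation filters is a likely explanation. A constrained model fits such pixels poorly, probably giving wider uncertainties and low estimates of weak PpIX. Summing 620–650 nm is no alternative, as it can misplace even strong PpIX in a surgical field.

Fit every spectrum to

F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60,

in which the Pₖ represent photoproducts and b₁ may have either sign. How often and how steeply the background rises is not established, but the unit can compare models on its own equipment. It should image PpIX-free material, glints included, add a faint PpIX spectrum to those data, and favor the model that recovers it most accurately. A non-increasing background is appropriate if the free slopes are flat or negative throughout.

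Next, decide detection locally. Tissue with 10% blood can need some thirty times as much PpIX to register as tissue with 1%, so no single concentration threshold suits the whole cavity. Estimate the residual variance s² at each pixel and form s²(AᵀA)⁻¹, where A is the design matrix. The square root of the diagonal element for a, times the two-sided 99.99% t value, is the half-width h. Assign opacity 1 − h/a when a is greater than h, and zero otherwise. This keeps the background clean but conceals about half of the PpIX-bearing pixels near the limit, so a transparent wall may still hold PpIX.

For amounts, measure white-light reflectance at 465–485 nm (Rx) and 625–645 nm (Rm). Divide a by Rx·Rm^−0.7, holding that factor between 0.2 and 10, and calibrate the correction and scale against known phantoms. Display concentration as hue, and let the fit uncertainty alone govern opacity.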